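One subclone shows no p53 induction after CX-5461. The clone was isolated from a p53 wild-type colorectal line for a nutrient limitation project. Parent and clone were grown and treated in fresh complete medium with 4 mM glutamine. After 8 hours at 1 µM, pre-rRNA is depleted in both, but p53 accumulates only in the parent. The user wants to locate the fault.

Most people would first test the clone's p53 pathway, and that is correct here. Retitrating takes priority when cells lack glutamine, because 1 µM can then leave pre-rRNA untouched and mimic a signalling defect. This clone was fully fed and its pre-rRNA fell, so the dose worked.

Treat parent and clone with an MDM2 inhibitor such as nutlin-3, alongside vehicle, and blot for p53. If the clone fails to respond, check TP53 sequence and expression. If it responds, examine uL5, uL18 and their binding to MDM2.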